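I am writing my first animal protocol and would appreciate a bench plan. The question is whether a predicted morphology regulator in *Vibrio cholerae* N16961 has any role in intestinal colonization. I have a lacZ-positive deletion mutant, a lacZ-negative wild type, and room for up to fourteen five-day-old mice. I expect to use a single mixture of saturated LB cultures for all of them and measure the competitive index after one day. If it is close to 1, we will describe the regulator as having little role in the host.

Split the fourteen mice into two groups, and give one group exponentially growing cells. This matters more than extra replicates of the saturated mixture. In infant mice, a *V. cholerae* shape mutant can colonize almost normally from an overnight inoculum while ending up about 50-fold behind wild type from an exponential one. Your current design would tell you only about stationary-phase dosing.

1. Grow the two strains separately overnight in LB at 37°C.
2. Start a fresh LB culture of each, timed to be ready alongside the overnights, and harvest at an OD600 of about 0.2 to 0.3. Follow each flask individually, since the strains need not grow at the same rate.
3. Dilute the exponential cultures 1:100 in LB and the overnight cultures 1:1,000.
4. Combine mutant and wild type 1:1, pairing exponential with exponential and overnight with overnight.
5. Plate dilutions of both mixtures on your selective X-gal agar. Blue mutant colonies divided by white wild-type colonies gives each input ratio.
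6. Promptly gavage each mouse with 50 μl of its assigned mixture.
7. After 24 hours, euthanize the mice, homogenize their small intestines, and plate dilutions on the same agar.
8. Calculate each animal's competitive index as its blue-to-white output ratio divided by the input ratio for its group.
9. Report a geometric mean for each phase, and compare the two sets of indices with a Mann-Whitney U test.

A clearly lower index in the exponential group means that the saturated inoculum hides a colonization defect. Looking at the saturated culture under a microscope is no substitute for this comparison, because a mutant that is long, wide and branched during growth can look ordinary once growth stops.

Submit the protocol with seven mice per phase, and make an index near 1 in both groups your requirement for saying that the regulator has little role in colonization.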